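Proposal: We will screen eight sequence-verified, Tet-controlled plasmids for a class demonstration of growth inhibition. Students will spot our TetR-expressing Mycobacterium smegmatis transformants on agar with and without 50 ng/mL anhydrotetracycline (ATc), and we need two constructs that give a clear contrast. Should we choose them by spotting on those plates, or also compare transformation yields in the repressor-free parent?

Review: Cloning errors would be the usual concern, but the plasmids are sequenced. I paused instead over judging eight candidates at one input strength, since any that need more will appear inactive. A standard reporter of Notch signalling in the fly gut similarly shows strongly signalling cells and misses weak ones. Here, ATc may leave some repression in place, hiding inhibitors that transformation without TetR would expose.

That would matter if you meant to declare the negatives harmless. You only want constructs that work in this strain at this dose, and a hidden inhibitor would be useless to the class. Go ahead with spotting alone. Plate tenfold dilutions at 0 and 50 ng/mL beside empty vector, and keep the two clearest reproducible responders.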